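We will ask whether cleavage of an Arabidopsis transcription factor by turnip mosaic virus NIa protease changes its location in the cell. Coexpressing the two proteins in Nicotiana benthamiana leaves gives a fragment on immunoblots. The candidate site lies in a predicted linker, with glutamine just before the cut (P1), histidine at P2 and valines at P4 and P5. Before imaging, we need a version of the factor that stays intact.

Design. We will write out the P1 alanine mutant from P8 to P3′ and slide the cut one or two residues each way. Any shifted register with valine at P4 and alanine, serine, glycine or threonine at P1′ will be flagged, even without glutamine at P1.

The register one residue upstream qualifies, because the P5 valine becomes P4 and the introduced alanine becomes P1′. The single mutant may therefore still be cut. Our imaging candidate will have alanine at both P2 and P1, and we will rescan it before cloning.

Comparison. Wild-type, single and double mutants, tagged at both ends, will each be expressed with active and inactive protease.

Decision rule. Resistance requires that neither tag reveal protease-dependent fragments. Surviving full-length protein is insufficient, since cleavage may be partial. Normal-sized fragments from the single mutant will not establish cutting at the original bond, because gels cannot resolve one residue.

Limits. The shifted cut is inferred, and evidence for the remedy is thin. Any claim about cut position will require terminal sequencing or mass spectrometry.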